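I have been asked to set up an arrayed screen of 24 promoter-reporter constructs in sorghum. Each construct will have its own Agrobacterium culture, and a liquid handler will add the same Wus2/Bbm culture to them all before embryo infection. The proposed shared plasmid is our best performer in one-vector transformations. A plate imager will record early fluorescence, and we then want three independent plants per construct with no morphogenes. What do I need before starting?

Before filling any plates, I need to test the shared plasmid as a helper against pGL190, whose PLTP-driven Wus2 and Bbm work in that role. I'll take one reporter construct, mix it nine to one with each candidate, and split a single embryo batch between the mixtures. Each culture alone will serve as a control.

Our one-vector ranking can't replace this, because a vector that regenerates its own recipients can fail to yield plants from a separate trait culture. The evidence is sparse and concerns Axig1:Wus2 in RTx430, so I don't know how ours will behave. If it fails, though, all 24 constructs go down together.

The imager won't warn me, since early signal reports only delivery. I'll grow plants, screen by PCR for reporter, marker and Bbm, and resolve those from one embryo by adaptor-ligation PCR beside wild type. The comparison rests on independent, morphogene-free events.

If neither mixture works, I'll check delivery, selection, embryos and the reporter. Otherwise, ours goes on the robot if it matches pGL190, and pGL190 does if it falls short.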